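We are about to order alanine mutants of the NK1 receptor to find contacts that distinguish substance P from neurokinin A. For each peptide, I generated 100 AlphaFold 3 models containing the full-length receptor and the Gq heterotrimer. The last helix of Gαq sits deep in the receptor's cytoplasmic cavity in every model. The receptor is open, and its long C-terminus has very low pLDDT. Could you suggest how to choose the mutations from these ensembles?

Start by tabulating which receptor residues touch each peptide consistently across seeds, using the models you already have. A heavy-atom cutoff of about 4 Å is reasonable, and you can leave the uncertain C-terminus out of the analysis.

That region would be a concern if you were interpreting the opening of a receptor predicted alone. The tail can then slip into the vacant effector cavity and bias the helices, which calls for a new prediction ending after helix 8. In your models, Gαq fills that cavity every time. The tail cannot be substituting for it, and an open receptor is what you should expect.

Keep contacts with good local pLDDT and low receptor-to-peptide PAE, treating both scores as rough guides. Check the poses against experimental NK1 structures containing substance P. Then select several residues whose contacts differ between the peptides, along with a shared contact as a control.

Measure surface expression and concentration-response curves with both peptides for each mutant. The predictor can miss binding modes, so those experiments must decide which contacts matter.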